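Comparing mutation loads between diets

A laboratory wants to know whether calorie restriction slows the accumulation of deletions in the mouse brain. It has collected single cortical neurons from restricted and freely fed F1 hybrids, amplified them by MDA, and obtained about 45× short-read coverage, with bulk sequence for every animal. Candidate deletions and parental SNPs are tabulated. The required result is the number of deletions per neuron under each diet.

The comparison depends on how candidates are accepted. Raw counts reflect amplification chimeras and how much of each genome can be phased. Requiring flawless SNP linkage, however, discards roughly three true deletions in ten, because mapping and clipping errors make some of their reads resemble reference.

Accept candidates with at least two supporting reads, at most one dissenting read on their own haplotype, and no supporting reads on the homolog. Remove germline events, sites uninformative in bulk, and those with excess inverted pairs or retained internal heterozygosity.

For each neuron, compute T(c), the candidates with support c divided by the positions with c phaseable reads. Fit T(c) = k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative and excluding failed or nondecaying fits. List individual calls from the lowest threshold at which the exponential contributes under 10% of the summed remaining rate. For burden, scale the plateau k1 to the genome, then compare diets with animals as replicates.

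Verify the allowance in both groups by recovering known, phaseable heterozygous germline deletions with and without it.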